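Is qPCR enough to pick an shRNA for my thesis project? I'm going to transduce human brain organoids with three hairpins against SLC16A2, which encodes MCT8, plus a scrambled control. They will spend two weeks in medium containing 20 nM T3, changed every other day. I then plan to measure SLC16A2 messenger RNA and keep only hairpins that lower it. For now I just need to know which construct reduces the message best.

Yes, and requiring a decrease is correct here.

Your culture conditions resemble ones in which that requirement causes trouble. After a couple of weeks of periodic high-T3 feeding, brain organoids treated with the MCT8 inhibitor silychristin have higher levels of T3-responsive transcripts than those given T3 alone. Someone demanding a drop in HR or KLF9 would overlook an active inhibitor, and should instead measure how much T3 disappears from the medium.

You, though, are measuring the very RNA that the hairpin is designed to destroy. Your conclusion doesn't pass through hormone entry or the response of downstream genes, so successful knockdown means less of that message.

Use primers with good, comparable efficiencies, include controls without reverse transcriptase, and normalise to stable reference genes. Check that transduction is similar across constructs, since untransduced cells dilute the apparent effect. Calculate remaining expression as 2^(−ΔΔCt) relative to scrambled organoids from the same batch, and repeat across independent transductions. Then take forward the hairpin that lowers SLC16A2 most reproducibly while leaving the organoids healthy.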